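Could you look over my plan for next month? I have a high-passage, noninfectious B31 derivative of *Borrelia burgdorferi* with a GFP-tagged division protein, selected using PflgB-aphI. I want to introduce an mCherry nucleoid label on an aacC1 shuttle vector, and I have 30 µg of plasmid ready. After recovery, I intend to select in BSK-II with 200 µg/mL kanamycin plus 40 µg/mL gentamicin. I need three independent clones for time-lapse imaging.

Cells with PflgB-aphI can tolerate about four times the usual inhibitory level of gentamicin, so your untransformed GFP strain may grow at 40 µg/mL. Leave kanamycin as planned, but raise gentamicin to at least 80 µg/mL.

Before using your plasmid, run twofold gentamicin dilutions on that exact GFP strain and a known aacC1 carrier. Pick a concentration that fully stops the former and comfortably spares the latter. Around 160 µg/mL is reasonable but unproven in real selections, so keep a matched no-DNA culture until the end and check your three clones by PCR.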